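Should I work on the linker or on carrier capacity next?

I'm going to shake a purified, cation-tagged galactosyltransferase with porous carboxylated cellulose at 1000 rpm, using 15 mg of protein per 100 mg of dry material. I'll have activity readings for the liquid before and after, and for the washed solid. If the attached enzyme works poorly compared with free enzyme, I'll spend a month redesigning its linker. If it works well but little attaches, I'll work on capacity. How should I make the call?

Add a protein assay before committing that month. In your conditions, activity disappearance suggests about twice as much attached enzyme, working half as well, as protein disappearance does. That tilts your choice toward the linker. The enzyme left in solution is less active per milligram, which a stable cellulose-free control won't reveal.

Get protein and activity totals for the input (P₀, A₀) and the supernatant plus washes (P₁, A₁). Blank the protein assay with buffer shaken with cellulose, and look for precipitate, which would pass for binding. Assay the solid under matching conditions to get A_obs.

Your attached fraction is (P₀ − P₁)/P₀, and effectiveness is A_obs/[(P₀ − P₁) × A₀/P₀]. If A/P has fallen, also list (A₀ − A₁)/A₀ as apparent activity yield.

The cellulose might favor active molecules in a partly inactive stock, which would flatter that effectiveness, and these numbers can't settle whether it does. So state the protein basis. Choose the linker if effectiveness is poor even on that basis, and capacity if it is good but little protein attaches.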